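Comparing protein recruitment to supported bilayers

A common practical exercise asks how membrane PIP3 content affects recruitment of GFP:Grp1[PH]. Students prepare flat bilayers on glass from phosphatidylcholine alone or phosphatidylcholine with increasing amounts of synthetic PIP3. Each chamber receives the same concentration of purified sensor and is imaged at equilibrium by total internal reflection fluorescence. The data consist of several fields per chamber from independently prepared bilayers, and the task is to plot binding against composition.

Mean surface fluorescence is the appropriate measurement. Keep illumination and exposure constant, avoid detector saturation, and exclude visible holes in the bilayer. Average the fields from each chamber, then subtract the value for phosphatidylcholine alone, which accounts for background and unbound sensor near the glass. Plot the corrected intensity against PIP3 content, showing variation among independent preparations. The curve may flatten if sensor becomes limiting.

The same probe requires more care when strongly expressed in an embryo. There it can stay concentrated at the poles after Torso signaling is removed, possibly through other phosphoinositides, folded membrane or another source of PIP3. Investigators then need to compare membrane with cytoplasm in individual buds at matched mitotic times.

These bilayers contain no other phosphoinositide, and their composition is set by the student. They are also flat and have no cell cycle. The extra analysis would consequently have nothing to correct, and a brighter surface after blank subtraction can be read directly as greater PIP3-dependent recruitment.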